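A pharmacologist would assume that microneedles pressed into skin and weighted down will remain there. Under a liquid drug reservoir, however, hydrogel arrays can work free and deliver nothing, so a permeable drug looks impermeable. Whenever liquid can loosen an assembly, correct preparation is no proof of what was actually tested.

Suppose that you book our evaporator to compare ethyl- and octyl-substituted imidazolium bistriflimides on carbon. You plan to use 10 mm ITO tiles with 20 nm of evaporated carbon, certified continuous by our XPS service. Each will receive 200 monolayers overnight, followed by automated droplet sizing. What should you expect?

Our certificate, like pressing in the needles, comes before the liquid, which may then break the attachment. Here it is the carbon that can work free. Expect openings with the ethyl liquid, while the largely continuous octyl film may contain pinholes with nanodroplets on ITO. Sizing these would probably understate carbon's wettability.

Ionic liquids displace this coating by about 200 monolayers, and a short-chain triflate does so by 100. Needles can be clamped, but here you must lower the dose. Book a series from 25 to 200 monolayers for each liquid, with SEM afterwards. Look in gaps and pinholes for oxide grains, receding carbon and tiny droplets among large ones, then compare the liquids at a shared dose below any damage.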